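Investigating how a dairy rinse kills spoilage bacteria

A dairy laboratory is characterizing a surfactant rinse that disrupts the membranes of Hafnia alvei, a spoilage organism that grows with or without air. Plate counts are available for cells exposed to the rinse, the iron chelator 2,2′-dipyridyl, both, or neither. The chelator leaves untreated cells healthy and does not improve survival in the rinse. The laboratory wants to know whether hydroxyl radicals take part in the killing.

These counts cannot decide the matter. Dipyridyl that is harmless alone can increase radical signal, DNA damage and death alongside a membrane-active agent, so added harm might conceal protection. Findings vary between compounds, and the rinse needs its own check.

Repeat all four conditions, pairing counts with the radical probe hydroxyphenyl fluorescein and no-dye controls. Unless chelation lowers the signal in rinse-treated cells, the test is inconclusive. Continued killing with a baseline signal suggests that radicals are unnecessary. Cross-check anaerobically without chelator, where undiminished killing shows that reactive oxygen is not required.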